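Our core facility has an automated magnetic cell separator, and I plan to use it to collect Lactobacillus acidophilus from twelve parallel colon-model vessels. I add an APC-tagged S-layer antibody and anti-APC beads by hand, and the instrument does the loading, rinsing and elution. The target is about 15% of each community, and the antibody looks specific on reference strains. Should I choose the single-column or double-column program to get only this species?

Either program is likely to collect other species stuck to your lactobacilli, since a mixed clump remains magnetic on a second pass. Release them before the instrument takes over. After bead binding, wash out any serum so it cannot inhibit the enzyme, then give the cells 15 minutes at 37 °C in 0.25% trypsin-EDTA and start the single-column program. Both fluorescence and capture can withstand this digestion. It is unproven on your setup, so first process one sample with and without it, comparing target yield and checking purity by plating and sequencing.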